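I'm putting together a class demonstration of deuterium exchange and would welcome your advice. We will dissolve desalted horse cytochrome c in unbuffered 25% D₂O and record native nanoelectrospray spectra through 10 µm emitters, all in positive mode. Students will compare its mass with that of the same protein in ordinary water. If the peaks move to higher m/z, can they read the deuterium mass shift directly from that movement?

They can, because you are collecting positive ions. Heavy water becomes a problem for this protein in negative mode, where the same solvent and wide emitters increase sodium adducts and reduce signal-to-noise about tenfold. In positive mode, cytochrome c stays detectable and picks up no extra sodium, so the ordinary interpretation applies.

Have the students record both solutions at the same concentration and settings, assign the charge states and find the centroid of each protonated peak. For a given charge z, the mass shift is z multiplied by the difference between the two m/z centroids. Some of the charging protons will also be replaced by deuterons, so subtract that small contribution if you want uptake by the protein alone. They can then average the result over the main charge states.

Tell them to expect wider, lower peaks from the deuterated sample. Partial deuteration broadens the isotope envelope, which can roughly halve signal-to-noise at 25% D₂O, and that is a normal part of the measurement. Keep your emitters and run the demonstration as you have designed it.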